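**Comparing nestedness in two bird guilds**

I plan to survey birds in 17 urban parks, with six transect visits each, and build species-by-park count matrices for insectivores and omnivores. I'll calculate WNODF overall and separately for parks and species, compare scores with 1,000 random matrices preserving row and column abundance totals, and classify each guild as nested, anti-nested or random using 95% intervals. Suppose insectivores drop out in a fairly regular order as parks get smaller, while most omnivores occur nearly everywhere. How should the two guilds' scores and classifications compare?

Your raw scores and classifications measure different things. WNODF rewards declining occupancy together with declining counts, while the classification asks whether that ordering exceeds what your abundance totals already produce.

Under your null, a cell's expected count is its species total times its park total, divided by the grand total. As a rough illustration, take 500 insectivore records, with 100 in a large park and 10 in a small one. A species with 200 records expects 40 and 4, whereas one with 10 expects 2 and 0.2, and is absent from the small park about 80% of the time. The random matrices therefore already lose rare species in order as parks shrink. Your pattern is largely built into the null, and real birds add flocking and habitat preferences that disrupt the ordering, often pushing observed scores below it.

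The omnivores meet a different limit, because occupancy saturates. A species with 150 records expects about five even in a park holding only 3% of the birds, so it is almost never absent. Pairs of species or parks with equal numbers of occupied cells contribute zero to standard WNODF, however orderly their counts. Both observed and null scores can therefore be low, and a few absences can swing the classification.

I would expect higher raw WNODF for insectivores, overall and probably for both components, but I would not expect the tidy result of nested insectivores and random omnivores. The insectivores will most likely be classed as random or anti-nested despite their real dropout. Omnivores will probably also be random or anti-nested, with a fragile label. Report the raw scores and null means, add a null that keeps species totals but treats parks as equally likely, and test richness and occupancy against park area directly, allowing for transect effort. Your present null tests only for nestedness beyond that explained by abundance totals.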